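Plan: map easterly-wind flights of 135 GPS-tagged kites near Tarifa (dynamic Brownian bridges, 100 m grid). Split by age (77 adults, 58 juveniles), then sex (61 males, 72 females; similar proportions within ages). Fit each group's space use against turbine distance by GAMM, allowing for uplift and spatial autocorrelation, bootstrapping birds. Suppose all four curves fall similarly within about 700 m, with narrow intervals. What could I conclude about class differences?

I first want to check what is being compared with what. The same birds appear in the age and sex analyses, so could that force the curves together? Adults and juveniles are separate sets of birds, as are males and females, so neither contrast has shared individuals on its two sides. An age effect could leak into the sex comparison, or be masked by a sex effect, if the classes were badly unbalanced, but the sex proportions are similar within ages. The reuse just means that the four curves aren't four independent confirmations of avoidance.

Could pooling still conceal something? It could if, say, juvenile males and adult females avoided turbines strongly while the other two combinations barely did. That requires opposing effects of nearly equal size, which I have no biological reason to expect. A single markedly different subgroup would normally shift both its age curve and its sex curve.

I also wonder whether the mapping could smooth differences away. Brownian bridges and 100 m cells blur fine movements, so I couldn't resolve a difference of a few tens of metres or last-second dodging of blades. But a decline extending over about 700 m spans seven cells, and a substantial difference in its depth or reach should survive. Because I bootstrap birds, the narrow intervals also reflect consistency among individuals and aren't merely a product of having many fixes.

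I would conclude that these kites reduce their use of space within about 700 m of turbines to a similar degree regardless of age or sex, during easterly-wind flights near Tarifa. Any average class differences are small at this scale, and I would bound them with bootstrapped adult-minus-juvenile and male-minus-female difference curves. That supports using a common displacement estimate for these classes, although it doesn't establish equal collision risk.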